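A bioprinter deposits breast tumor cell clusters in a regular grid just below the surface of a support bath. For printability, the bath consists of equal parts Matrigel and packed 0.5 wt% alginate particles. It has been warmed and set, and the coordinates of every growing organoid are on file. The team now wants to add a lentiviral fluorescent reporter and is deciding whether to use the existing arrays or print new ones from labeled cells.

**Question 1. Can the existing arrays be labeled where they sit?**

Yes, they very probably can. Add vector to the medium above them and expect a large majority of organoids, approaching nine in ten, to become positive. This particular mixture largely lacks the barrier that makes set Matrigel almost impossible to transduce through.

**Question 2. A student predicts failure because Matrigel surrounds the particles and alginate has small pores. What is wrong with this argument?**

It assigns the properties of pure Matrigel and conventional bulk alginate to a different material, and so underestimates labeling more than tenfold. Vector access appears much better in the composite. Whether larger pores or low protein binding are responsible remains unknown.

**Question 3. What should the team check before treating every array?**

Evidence extends to only one organoid type and reporter, so they should pilot dose and exposure with vector-free, pure Matrigel and suspension-transduced controls. After a few days, they should score positive organoids and labeled cells within each, noting depth. Reprinting from transduced, selected cells is warranted if they need uniform labeling.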